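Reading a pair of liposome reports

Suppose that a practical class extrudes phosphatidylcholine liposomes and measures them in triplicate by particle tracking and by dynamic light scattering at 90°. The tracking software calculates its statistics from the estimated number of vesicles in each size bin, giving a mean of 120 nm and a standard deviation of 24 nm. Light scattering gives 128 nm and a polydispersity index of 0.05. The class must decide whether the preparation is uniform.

A hasty verdict can mistake a broad sample for a uniform one when the tracking distribution has been converted to thin-shell intensity weighting. That step typically leaves the relative variance about 40% below the polydispersity index. Here the statistics come from vesicle numbers, so no such narrowing has been introduced, and the ordinary reading applies. The relative variance is (24/120)² = 0.04, close to the index of 0.05, and both lie well below the customary 0.1 cutoff. The class should report the preparation as uniform by that convention, stating each value's weighting.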